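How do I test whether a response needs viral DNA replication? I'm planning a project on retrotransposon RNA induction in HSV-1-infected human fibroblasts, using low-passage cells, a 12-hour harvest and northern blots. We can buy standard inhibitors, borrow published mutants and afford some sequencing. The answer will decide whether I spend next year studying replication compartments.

You'll probably be told to use a drug and confirm genetically, but look at whether the two are really independent. Approaches that pass through one bottleneck share its blind spots, so the second adds less assurance than it seems to.

Neuroscientists can get two blockers to agree that a calcium signal comes wholly from internal stores, while missing entry from outside. Both are read in the cell body, and the entry probably occurs on the branches.

For you, the bottleneck is the viral polymerase. Inhibit it or delete it, and you lose most viral RNA along with the new genomes. Either treatment prevents tRNA induction, which can nevertheless occur without replication, so low expression may be responsible. Whether retrotransposons behave similarly is an open question, but you could spend a year on compartments that the response doesn't need.

Run mock, wild type and the polymerase blocks alongside an ICP4-deficient virus, which stalls before replication while transcribing its immediate-early genes heavily. Check genome copies by qPCR. Spike equal amounts of total RNA before ribosomal depletion, and compare viral reads per spike-in read, including in drug-treated samples. A negative result remains ambiguous if the mutant makes less viral RNA than the inducing infections. If it induces your RNA, confirm that with a second assay and conclude that replication isn't essential.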